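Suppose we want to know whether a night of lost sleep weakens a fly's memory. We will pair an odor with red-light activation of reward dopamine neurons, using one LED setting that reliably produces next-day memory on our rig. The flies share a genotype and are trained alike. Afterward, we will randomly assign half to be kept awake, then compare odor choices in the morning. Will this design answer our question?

Notice that the groups part ways only after the light goes off. Light dose matters when you want to call a neuron dispensable, attractive or aversive. In some mushroom body output neurons, learning effects are detectable only at certain intensities, and preference for activation reverses between dim and bright light. Such questions need several doses, each with genetic controls. Here, though, the light simply supplies a memory, by a procedure known to work, and both groups receive it equally. Our conclusion concerns sleep. Keep the one setting and compare the groups.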